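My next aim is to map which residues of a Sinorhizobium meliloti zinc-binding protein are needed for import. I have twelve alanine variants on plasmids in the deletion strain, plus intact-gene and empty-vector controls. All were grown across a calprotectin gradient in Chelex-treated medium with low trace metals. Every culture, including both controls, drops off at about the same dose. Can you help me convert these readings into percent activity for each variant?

You cannot scale activity until your controls separate. Calprotectin may be starving every culture of manganese, which even perfect zinc import cannot cure.

Rerun the gradient, up to 400 µg/mL, with 25 µM manganese throughout and zinc omitted, so growth depends on zinc capture. Try just the two controls first, checking that they tolerate manganese and diverge, since success differs from lab to lab. Then test the variants at a dose that separates the controls. Normalize to untreated wells and calculate 100 × (variant − empty)/(intact − empty), reporting it as percent growth restored.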